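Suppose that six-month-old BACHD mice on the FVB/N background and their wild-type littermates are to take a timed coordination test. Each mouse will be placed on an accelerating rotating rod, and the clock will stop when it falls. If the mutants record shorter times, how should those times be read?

Read the shorter times as poorer motor performance. The reason follows from what stops the clock. On a pole or beam, time equals travel plus pauses and ends on arrival, so sliding or hurrying could reduce it. Impaired BACHD mice can finish first there, although labs differ and each should check its own direction. Here, time ends at a fall. Losing control brings that moment forward, and there is no goal to hurry toward. Rotarod latency keeps its usual direction even in fast finishers, so compare per-mouse mean latencies and report the deficit.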